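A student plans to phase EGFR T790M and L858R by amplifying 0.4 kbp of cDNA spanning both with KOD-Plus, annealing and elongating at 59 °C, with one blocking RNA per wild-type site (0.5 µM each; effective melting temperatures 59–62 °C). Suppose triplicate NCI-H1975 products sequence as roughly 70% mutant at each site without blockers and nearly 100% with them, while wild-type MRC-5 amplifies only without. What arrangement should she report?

A blocking RNA binds its wild-type site and stalls the polymerase, but a mutation weakens binding enough for extension to proceed near the blocker's melting temperature. With both sites on one amplicon, the molecules that amplify best are those mismatched to both blockers. The absence of an MRC-5 product with blockers confirms that fully wild-type cDNA is suppressed.

Could a single bound blocker be too weak, letting singly mutant cDNAs produce a misleading band? The sequencing settles this. If the mutations were on separate alleles, every molecule that leaked through would be wild-type at one site, and the two mutant fractions could not total much more than 100%. Instead, each approaches 100%, so nearly every product carries both. The unblocked result agrees, because 70% at each site requires at least roughly 40% of molecules to be double mutants even before selection.

She should report that T790M and L858R are in cis, on the same EGFR allele in NCI-H1975, with wild-type transcripts making up roughly the remaining 30%.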